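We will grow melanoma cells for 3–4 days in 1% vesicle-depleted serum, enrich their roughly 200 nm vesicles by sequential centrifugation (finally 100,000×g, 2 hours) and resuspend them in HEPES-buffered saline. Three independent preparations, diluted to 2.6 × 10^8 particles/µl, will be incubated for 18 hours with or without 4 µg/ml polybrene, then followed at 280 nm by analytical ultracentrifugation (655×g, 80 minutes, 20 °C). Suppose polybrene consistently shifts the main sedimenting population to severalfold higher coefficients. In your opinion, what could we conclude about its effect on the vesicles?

A severalfold rise in sedimentation coefficient requires particles that are much larger or much denser. Polybrene cannot supply that by its own weight. At roughly 5 femtograms per vesicle, the suspension holds about 1 mg/ml of vesicles, a few hundred times the mass of added polymer. It can, however, neutralise and bridge their negatively charged surfaces.

A 100,000×g pellet also carries free protein, which absorbs at 280 nm and can bind a polycation, so it is reasonable to ask whether protein complexes could account for the shift. The rotor speed largely settles this. A 200 nm vesicle sediments at very roughly 1,000–2,000 S and travels several millimetres in 80 minutes at 655×g. A protein of about 4 S moves around ten micrometres, and even a 100 S complex moves only a fraction of a millimetre. These contribute an essentially stationary background. To mimic the result, protein would have to form particles that outrun the vesicles and also dominate the moving signal, while the original vesicle boundary somehow disappeared. That is implausible for an enriched preparation at this vesicle concentration, where the main population itself has shifted.

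The untreated samples share the same buffer and 18 hour incubation, which accounts for spontaneous clumping, and three independent preparations make a peculiarity of one batch unlikely. So little polymer will not appreciably change solvent density or viscosity.

For compact particles of similar density, the coefficient scales with mass to the two-thirds power. A three- to fivefold shift therefore suggests roughly five to ten vesicles per particle, or more if the clusters are loose, although sedimentation does not reveal whether their membranes have fused.

The supported conclusion is that 4 µg/ml polybrene aggregates these melanoma vesicles into larger, faster-sedimenting assemblies under the conditions tested.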